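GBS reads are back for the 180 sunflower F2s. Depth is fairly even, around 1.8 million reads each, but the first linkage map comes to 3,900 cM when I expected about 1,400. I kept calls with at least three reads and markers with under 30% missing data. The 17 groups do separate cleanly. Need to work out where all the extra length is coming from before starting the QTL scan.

My best bet is heterozygotes being called as homozygotes. With three reads, a true heterozygote shows only one allele 25% of the time, and each miscall can look like a double crossover. Every 1% of error adds roughly 2 cM per marker, so a thousand or so markers could easily explain the excess while still grouping cleanly.

The quickest check is to pull out isolated calls that disagree with both neighbours. If they are mostly homozygotes with three to five reads, that's the answer. I should also count crossovers per plant, expecting about 28 for a 1,400 cM F2 map.

I'll work in this order:

1. Fix the undercalling. I'll re-estimate in R/qtl with error.prob between 0.01 and 0.05, instead of the default 0.0001, and compare likelihoods. Then I'll try requiring eight reads for homozygous calls, which puts allele dropout from sampling below 1%. If that loses too much data, Lep-MAP3 or GUSMap can model the low depth directly.

2. Remove bad markers. Collapsed repeats are likely in sunflower, so I'll keep one SNP per tag, require opposite homozygotes in the parents, and drop markers with excessive depth or extreme departures from 1:2:1. Distortion shared by neighbours may be real and can stay.

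3. Check the order. Length concentrated in a few intervals would point to misplaced markers. I'll bin redundant markers, inspect recombination fraction plots, run droponemarker and compare with the reference, allowing for real rearrangements.

4. Check the plants. A few with far more crossovers than the rest would suggest mixed DNA or stray pollination, and should come out.

If the map stays long, I'll call genotypes in windows of about 15 SNPs along the reference and map those bins. Around 1,400 to 1,700 cM with stable order is good enough to start the scan, using genotype probabilities from calc.genoprob with the fitted error rate.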